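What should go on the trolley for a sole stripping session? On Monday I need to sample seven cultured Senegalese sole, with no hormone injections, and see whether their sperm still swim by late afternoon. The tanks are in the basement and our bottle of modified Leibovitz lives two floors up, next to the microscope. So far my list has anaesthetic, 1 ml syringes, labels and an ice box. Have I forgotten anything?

Take the Leibovitz down with you, already in the syringes. Cultured sole milt collected dry and diluted a few minutes later has lower motility than milt drawn straight into extender, and fewer samples are still moving after 6 hours in the refrigerator. Your trip upstairs would create just that delay. Motility falls during storage either way, so aim to take your first reading within 30 minutes. On Monday, load each syringe with 200 µl of medium, draw 50 µl of milt directly into it, urine included, and put it over ice.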